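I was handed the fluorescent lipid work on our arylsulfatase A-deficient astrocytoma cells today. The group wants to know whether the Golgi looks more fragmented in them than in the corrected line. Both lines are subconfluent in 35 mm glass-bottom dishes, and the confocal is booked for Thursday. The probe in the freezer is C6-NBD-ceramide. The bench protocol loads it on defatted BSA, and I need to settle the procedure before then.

Swapping BSA for a transfection reagent just because these are sulfatide-storing cells would be a mistake, and any stress from it could distort the morphology I am scoring. I would want FuGENE HD for NBD-sulfatide, which albumin delivers poorly and whose negative charge probably lets it complex with a cationic reagent. My probe is ceramide, which is uncharged. I have no reason to expect that gain, and BSA is its established carrier. I will follow the bench protocol.

1. I will dry 50 nmol of probe under nitrogen, remove residual solvent under vacuum, and redissolve it in 200 µL ethanol.
2. I will inject this into 10 mL of HEPES-buffered Hanks' solution containing 3.4 mg defatted BSA while vortexing. That gives about 5 µM each of lipid and albumin, which I will protect from light.
3. After rinsing the cells, I will cover them with the complex for 30 minutes at 4 °C.
4. I will wash several times with cold buffer, add fresh medium, and allow 30 minutes at 37 °C for label to collect in the Golgi.
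5. I will rinse again and switch to phenol red-free imaging medium. If surface fluorescence obscures the picture, I can remove it by washing with defatted BSA, treating both lines alike.
6. I will collect stacks at identical settings and low laser power, since NBD bleaches readily. Staggering the dishes will keep the interval between labeling and imaging constant.
7. With the filenames masked, I will count Golgi fragments per cell and compare the lines across independently prepared cultures.

The question concerns organelle shape, so the images are the readout and I have no need to recover products from the medium. Tomorrow I will stain one spare dish to set the exposure.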